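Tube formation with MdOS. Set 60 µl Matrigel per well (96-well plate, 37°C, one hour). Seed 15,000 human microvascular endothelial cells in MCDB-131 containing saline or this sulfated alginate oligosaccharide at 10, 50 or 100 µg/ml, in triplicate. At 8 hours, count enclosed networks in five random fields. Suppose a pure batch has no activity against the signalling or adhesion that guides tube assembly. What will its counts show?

If an inactive batch gave low counts while the saline wells looked healthy, the cause would have to be something that came with the compound. Cell death is the obvious candidate, since dying cells can't build networks and the count wouldn't tell you why. However, MdOS would have to injure a substantial share of the cells within eight hours. A water-soluble, negatively charged oligosaccharide has little tendency to disrupt membranes, and 100 µg/ml adds only roughly a milliosmole per litre, counterions included. With a pure batch, rapid toxicity is unlikely.

Its alginate origin also raises the possibility of binding the divalent ions that cells need for attachment. The top dose supplies roughly 0.3 mM sugar residues, or about 1 mM negative charge at most. MCDB-131 contains about 1.6 mM calcium and 10 mM magnesium, so even generous binding would leave plenty of both. The Matrigel has also set before the compound arrives, so treated and control cells start on the same kind of surface.

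Sulfated sugars can capture growth factors or compete for sites on laminin, but those are activities against signalling and adhesion, which your supposed batch lacks. That leaves no convincing route to a false inhibition.

I would expect the counts at 10, 50 and 100 µg/ml to match saline within ordinary well-to-well variation, with enclosed networks present at eight hours and no dose-dependent fall. The assay should correctly report this batch as inactive.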